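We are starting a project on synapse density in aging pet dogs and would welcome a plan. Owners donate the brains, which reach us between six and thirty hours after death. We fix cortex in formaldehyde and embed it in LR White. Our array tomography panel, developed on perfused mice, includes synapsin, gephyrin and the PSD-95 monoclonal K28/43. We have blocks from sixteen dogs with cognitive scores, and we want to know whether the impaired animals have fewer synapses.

Make antibody selection on your canine blocks the first experiment. You have changed both species and tissue history, and a dependable clone can fail almost completely in new material. K28/43 labels embedded mouse and surgical human cortex, yet barely labels synapses in human autopsy cortex processed the same way. A similar failure in your dogs would resemble severe degeneration. The human evidence is slim and does not establish what happens in dogs, so check directly.

1. Gather sibling clones. Begin with K28/77 and add K28/74 and K28/37, all of which work in human autopsy cortex. Ask about siblings for your other antibodies too, including archived ones. Good blots or conventional histology are poor predictors of performance in resin.

2. Keep the processing fixed while you test. Lighter fixation may cost you other targets, and stripping resin harms fine structure.

3. Prescreen only if you collect dozens of candidates. Transfect roughly half of a COS-1 culture with the target plus a marker. Three days later, pellet the cells and fix and embed them as you do brain. Stain 400 nm sections in 96-well plates, grade selectivity for marked cells from 0 to 4, and advance grades of 2 or higher. Expect somewhat over half of those to work on brain, and a few usable clones to be missed. Cells do not model postmortem change.

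4. Titrate on serial 70 nm sections from several dogs, covering short and long delays. Include synapsin and an independent antibody to the target. Real puncta generally continue across at least two sections, face presynaptic labeling, and avoid nuclei and the wrong synapse class. Exclude lipofuscin, which is abundant in old brains.

5. Define synapses with the reference marker, then calculate sensitivity as detected synapses divided by volume and specificity as detected synapses divided by all candidate puncta. Choose on both.

6. Stain all sixteen dogs with the same clone, and repeat any deficit with a second before linking it to cognition.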